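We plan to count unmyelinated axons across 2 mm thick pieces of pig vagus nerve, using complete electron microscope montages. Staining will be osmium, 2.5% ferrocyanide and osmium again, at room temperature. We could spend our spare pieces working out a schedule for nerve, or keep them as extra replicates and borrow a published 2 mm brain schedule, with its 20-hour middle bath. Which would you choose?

Sampling bias usually dominates discussion of axon counts, but complete montages remove it. I am more concerned about moving a timed soak into a material with different barriers. When a solution can both improve staining and carry stain away, the useful interval opens once the centre is treated and closes once the outside suffers. Both limits may shift with the tissue.

In brain, ferrocyanide can remove osmium from the surface first, and very prolonged treatment can break up the block. Around 17–22 hours with more osmium can work well, though labs differ on safety even there. I suspect that nerve sheaths will alter the timing, but can't say by how much. You might undercount small axons in faded outer fascicles or in undertreated central ones.

So use the spares, since that schedule isn't validated for nerve. Split one to check that osmium reaches the middle. Give the others ferrocyanide for 90 minutes or 6, 12, 20 or 24 hours, followed by identical osmium and embedding. Compare outermost and central fascicles by electron microscopy, and settle on the shortest time that makes unmyelinated axons countable in both.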